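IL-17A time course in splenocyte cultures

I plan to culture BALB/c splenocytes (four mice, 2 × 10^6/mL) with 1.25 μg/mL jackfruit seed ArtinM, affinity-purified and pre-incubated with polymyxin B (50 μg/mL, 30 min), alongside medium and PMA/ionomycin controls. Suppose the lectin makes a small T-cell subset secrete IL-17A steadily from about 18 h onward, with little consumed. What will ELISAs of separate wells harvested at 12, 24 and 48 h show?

An ELISA of a separately harvested well measures everything accumulated since plating. With steady secretion from about 18 h and little consumption, the three harvests contain zero, 6 and 30 hours of production.

Endotoxin in the lectin could contribute by inducing IL-1 and IL-23 from accessory cells, which can elicit IL-17A from some T cells. To change the pattern, however, enough would have to escape both affinity purification and polymyxin B to rival the lectin response. Endotoxin alone is generally a weak IL-17A stimulus in unprimed splenocytes, so a neutralised trace is unlikely to do so.

Assay sensitivity matters more for the middle point. A small subset secreting for only six hours may give a concentration near the detection limit. That would blur the onset and make the ratio imprecise, without changing the rising trend.

ArtinM wells should therefore resemble medium at 12 h, show a small or borderline rise at 24 h, and be clearly highest at 48 h. After background subtraction, the 48 h value should be roughly five times the 24 h value, reflecting accumulation without any increase in secretion rate. Medium wells should stay near baseline, while PMA/ionomycin wells should already be positive at 12 h.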